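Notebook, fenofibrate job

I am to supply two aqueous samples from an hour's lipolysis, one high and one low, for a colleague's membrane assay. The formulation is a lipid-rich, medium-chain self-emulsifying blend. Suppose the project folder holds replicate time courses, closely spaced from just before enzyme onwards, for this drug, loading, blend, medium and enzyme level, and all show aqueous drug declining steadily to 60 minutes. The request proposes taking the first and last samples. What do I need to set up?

My first thought is whether the last sample really is the low one. It need not be in this kind of blend. Near saturation, tolfenamic acid and its decyl phenylalanine ester salt move into dense oil and some precipitate within minutes of enzyme addition, and with the salt most of the drug is aqueous again after an hour. Taking the endpoint as the low sample there would give my colleague two high samples. Without a time course, I would therefore keep an early sample and check.

But the folder already supplies that check. The curves are replicated, they cover the first few minutes closely, and they match the conditions I will use. They fall steadily with no rebound. Under these conditions the pre-enzyme value is the highest and the endpoint is the lowest, so another search for an early dip would only repeat existing work.

That leaves a straightforward procedure.

1. I will prepare the blend at the recorded loading and use the same medium and enzyme level, since that match is what lets me rely on the curves.
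2. I will disperse it for the usual time and withdraw the high sample just before adding enzyme.
3. I will digest for 60 minutes and withdraw the low sample.
4. I will inhibit lipase immediately on withdrawal, treating both samples alike.
5. I will spin both with the settings used for the existing curves and collect the aqueous layers, leaving any oil and pellet behind.
6. I will assay each and record both the actual concentration, which my colleague needs, and the dilution-corrected value for comparison with the folder.

The request is sound as written. I will book the vessel and deliver the pre-enzyme sample as the high one and the 60-minute sample as the low one.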